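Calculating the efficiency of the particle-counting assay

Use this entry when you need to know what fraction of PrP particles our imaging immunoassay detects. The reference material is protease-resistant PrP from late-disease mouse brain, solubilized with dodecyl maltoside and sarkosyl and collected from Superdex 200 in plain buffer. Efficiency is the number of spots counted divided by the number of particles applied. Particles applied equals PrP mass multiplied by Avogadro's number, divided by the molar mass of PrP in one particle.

Most people would take that molar mass from the column calibration. However, some mouse and hamster prions adhere to the column in detergent-free buffer and elute at or somewhat ahead of BSA despite being large multimers. Using that apparent mass inflates the particles applied and makes a good assay look inefficient.

1. Run the load and peak on velocity gradients, because these do not involve the resin. Use 4–48% iodixanol, 200,000 × g, 1 h and 4 °C, with 15–665 kDa standards. Match sample density to the gradient's top so that the sample does not sink on loading. This step matters most, although its bound varies with shape and density and can miss rare small species.

2. Inject a blank containing the sample's detergent concentrations. Micelles can outshine dilute protein near BSA, so reject any scattering peak the blank shares.

3. Check each lot, since this behavior is not uniform across labs. Centrifuge 300 μL each of detergent-containing load, late peak and buffer-matched thyroglobulin for 30 min at 25,000 × g. Assay upper halves, lower halves and pellets. If thyroglobulin remains suspended and both samples have more PrP in the pellet than the upper half, strike out the column's mass. Otherwise, enter "size undetermined" until the gradients are read.

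4. To look for retention, repeat the run with solubilization buffer as the eluent. A shift toward the void points to sticking but does not make that run fit for sizing. Treat 300 kDa ultrafiltration and resin pull-downs, with and without detergent, as corroboration only.

5. Start again whenever the source changes. Amplified material can consist mainly of small oligomers, as can early-infection brain in some reports.

6. Calculate with the gradient result and state your assumptions. A minimum PrP mass per particle gives a maximum number applied, so in that case record the efficiency as an approximate minimum.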